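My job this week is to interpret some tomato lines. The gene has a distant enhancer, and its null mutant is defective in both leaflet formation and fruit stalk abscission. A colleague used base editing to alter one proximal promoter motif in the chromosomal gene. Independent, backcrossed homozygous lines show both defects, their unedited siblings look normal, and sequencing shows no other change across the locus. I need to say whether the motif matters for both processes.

The edit is in the chromosomal gene, so the enhancer retains all its flanking DNA and its normal spacing. I would distrust a double defect in a rescue transgene carrying a closely trimmed enhancer, because a barely adequate construct can make a helpful motif seem indispensable. That would call for retesting with a longer fragment. Nothing has been trimmed in these plants. I will compare each trait with the unedited siblings as usual and report that the motif is needed for normal leaflet formation and abscission under our growth conditions.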